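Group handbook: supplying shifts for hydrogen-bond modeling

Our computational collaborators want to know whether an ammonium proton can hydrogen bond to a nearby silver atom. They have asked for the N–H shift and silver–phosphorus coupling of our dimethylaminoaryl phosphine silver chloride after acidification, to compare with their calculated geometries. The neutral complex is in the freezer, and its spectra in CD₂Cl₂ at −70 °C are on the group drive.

1. Chill about 10 mg in CD₂Cl₂ in dry ice and add 0.25 µL of 4 M HCl in dioxane per µmol. This choice matters most, because chloride apparently retains silver as a soluble dichloroargentate. Triflic acid can expel AgCl even when cold, leaving you measuring a metal-free phosphonium salt.
2. Load the tube cold and measure at −70, −60 and −50 °C. Silver coupling may emerge only on warming, but higher temperatures risk decomposition. These limits come from a single ligand, so recool and check for changes.
3. Verify that the new phosphorus doublet persists under proton decoupling. Both Ag–P and P–H couplings can lie near 500 Hz, so size cannot distinguish them.
4. Assign the N–H by ¹H–¹⁵N HSQC, because a downfield position alone does not establish attachment to nitrogen.
5. Ask the collaborators to model the ammonium dichloroargentate zwitterion, which is the best available assignment. This preparation does not supply the monochloride cation.
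6. Request both N–H···Ag and N–H···Cl conformers. Their energies and spectra may be indistinguishable, in which case report the hydrogen bond to silver as unproven.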